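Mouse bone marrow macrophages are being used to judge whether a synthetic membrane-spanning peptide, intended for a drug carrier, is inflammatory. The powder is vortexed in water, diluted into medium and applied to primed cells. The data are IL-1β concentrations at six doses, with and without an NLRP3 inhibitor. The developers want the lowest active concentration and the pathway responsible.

Let C be the nominal concentration and f the fraction dissolved. Cells meet fC as dissolved peptide and (1 − f)C as solid. If only dissolved peptide acts, its apparent threshold is inflated by 1/f. Engulfed solid can also activate NLRP3, confounding the pathway. Hydrophobic peptides may have small f in water, so both answers require bringing f towards one. Dissolve the powder in neat DMSO, titrate around and below 1 µM with matched vehicle, and exclude microparticles microscopically before interpreting inhibitors. This extrapolates from candidalysin, where reports conflict, so compare both solvents yourself.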